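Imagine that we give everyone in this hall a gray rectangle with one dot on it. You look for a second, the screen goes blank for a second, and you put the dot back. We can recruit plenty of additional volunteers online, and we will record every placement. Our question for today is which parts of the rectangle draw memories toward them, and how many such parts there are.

The textbook move is to fit four prototypes, one per quadrant. But ask for four and you get four. Slide them into the corners, and you still haven't tested the number.

Instead, play a game of telephone, formally called serial reproduction. Your answer becomes your neighbor's dot. On simple shapes, the dots migrate into graded clusters toward edges and vertices, and those clusters outnumber the classic prototypes.

To map them, scatter about 500 starting dots uniformly at random. Keep our timing, and jog the rectangle to a random screen position before each answer. Send each dot through about 20 different people, and check that the overall pattern has come to rest. Smooth the final dots with a Gaussian whose width is 0.025 of the image size. Now you can see each region's place, strength and elongation.

Can you count the peaks? Yes, but change the smoothing and the count can change, and a quarter-second glimpse gives a simpler map. So show the entire density, and write your smoothing and viewing time beside any number.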